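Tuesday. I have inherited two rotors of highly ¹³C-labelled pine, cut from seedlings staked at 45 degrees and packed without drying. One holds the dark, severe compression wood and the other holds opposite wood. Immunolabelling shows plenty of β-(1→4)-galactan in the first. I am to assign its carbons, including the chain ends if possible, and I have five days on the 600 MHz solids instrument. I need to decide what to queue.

My instinct is direct-polarisation INADEQUATE with a short delay, but that assumes mobile galactan. Never having been dried does not make this wood behave like a primary wall. Its galactan will be fairly immobile and disordered, giving broad lines under cellulose. Cross-polarisation INADEQUATE would also give me scraps, and wetting the sample is unlikely to rescue it.

I need to reach the whole residue from C4, so I will queue CP-PDSD (cross-polarisation proton-driven spin diffusion) on both rotors, with 12 kHz spinning, a 1 ms ramped contact and 2 s recycling. Mixing should be 30 ms, as 400 ms would pull in other polymers.

After identical processing, I will pull rows at 78.5 ppm for the backbone and 69.5 ppm for chain ends, then take compression row − k × opposite row. Matching cellulose at 89 ppm gives my first k, and I will believe only positions that survive changing it.

Each result should look like complete galactose, with backbone signals near 105, 72–76 and 62 ppm. I must not convert intensities to amounts, since opposite wood is an imperfect blank.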